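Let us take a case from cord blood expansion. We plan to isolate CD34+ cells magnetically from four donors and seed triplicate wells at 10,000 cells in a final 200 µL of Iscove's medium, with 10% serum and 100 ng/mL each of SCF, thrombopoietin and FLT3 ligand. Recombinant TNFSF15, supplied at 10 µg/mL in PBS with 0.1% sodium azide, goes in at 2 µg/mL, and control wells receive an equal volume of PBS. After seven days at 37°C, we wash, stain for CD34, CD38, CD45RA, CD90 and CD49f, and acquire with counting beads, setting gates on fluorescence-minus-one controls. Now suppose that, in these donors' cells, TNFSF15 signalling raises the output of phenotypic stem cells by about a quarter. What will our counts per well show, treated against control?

We can start with what goes into each well. Taking TNFSF15 from 10 to 2 µg/mL is only a fivefold dilution, so we add 40 µL of stock to make 200 µL. The PBS control matches the dilution of the medium, so that part cancels. But only the treated wells receive azide, at a final 0.02%. That is 0.2 g/L, and dividing by 65 g/mol gives us about 3 mM.

Is that enough to matter? Azide inhibits cytochrome c oxidase substantially at millimolar concentrations, and we leave it there for seven days. We might hope that stem cells escape through their reliance on glycolysis, but SCF, thrombopoietin and FLT3 ligand drive them into cycle, which increases their need for mitochondrial respiration. To erase a 1.25-fold benefit, azide need only reduce output by 20%, about a third of one doubling over the whole week. We should expect considerably more inhibition than that.

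Could we be misled by the surviving population? If progenitors suffer most, the stem cell percentage might hold or even rise, but our beads will reveal the absolute loss.

So we will most likely count fewer phenotypic stem cells and far fewer total cells in treated wells than in controls, with the true 25% benefit hidden. We should use azide-free, low-endotoxin TNFSF15, or exchange the buffer and recheck the protein concentration. An azide-only arm would confirm the cause, but matching azide across wells would leave us comparing two inhibited cultures.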